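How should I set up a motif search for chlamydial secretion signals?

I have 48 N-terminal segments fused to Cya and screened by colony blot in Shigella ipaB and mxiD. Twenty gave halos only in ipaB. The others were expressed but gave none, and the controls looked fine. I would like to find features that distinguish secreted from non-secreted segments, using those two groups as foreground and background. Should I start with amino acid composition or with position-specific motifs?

**Best answer:** Fix the labels first. Secreted fusions often make no halo, so your background could be full of real signals. Retest all 28 in liquid cultures of both strains, immunoblotting pellets and concentrated supernatants with lysis and secretion controls. Calculate (S/c)/(S/c + P), where S and P are unsaturated supernatant and pellet intensities and c is the supernatant-to-pellet ratio of culture volumes loaded. No cutoff is validated, so run known positives and negatives alongside. Move fusions with a clear, ipaB-only secreted share into the foreground. A trace from a very abundant fusion stays in the background.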